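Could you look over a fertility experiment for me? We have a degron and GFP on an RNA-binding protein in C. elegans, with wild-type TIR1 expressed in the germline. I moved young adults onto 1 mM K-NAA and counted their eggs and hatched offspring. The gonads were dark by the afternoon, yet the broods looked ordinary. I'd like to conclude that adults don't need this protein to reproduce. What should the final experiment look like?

The most valuable addition is a separate IAA treatment. IAA and K-NAA can give different phenotypes for one target, and a dark gonad cannot tell you which would affect reproduction more. Extra replicates on your present plates might simply repeat a false negative.

1. Pour plates with 4 mM IAA, diluting a 400 mM ethanol stock 1:100, and pair them with 1% ethanol controls.
2. Pour others with 4 mM K-NAA, and pair them with unsupplemented controls.
3. Distribute age-matched adults across all four. Do the same with the TIR1-only parent, since the chemicals might affect broods themselves.
4. Count eggs and hatchlings daily until laying ends. Verify GFP loss throughout the germline on each auxin, waiting at least two hours.

A repeatable defect on either auxin, with healthy controls, supports a requirement. If both deplete the protein and leave fertility intact, report that no requirement was detected, remembering that invisible amounts may suffice.

The evidence for disagreement comes from a few proteins in developing worms. Your paired treatments will show whether it extends to this adult assay.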